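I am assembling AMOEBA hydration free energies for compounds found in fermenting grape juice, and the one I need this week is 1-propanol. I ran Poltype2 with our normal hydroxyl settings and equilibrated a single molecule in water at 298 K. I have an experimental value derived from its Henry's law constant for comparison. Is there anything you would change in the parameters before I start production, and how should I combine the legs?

Keep your normal settings, including the customary reduction of the hydroxyl oxygen quadrupole to 0.7, or 0.6 if that is your protocol. That reduction causes trouble in dilute glucose and its 1→4-linked oligomers, where it transfers poorly and the weakened hydrogen bonding adds up over many hydroxyls. Your solute is 1-propanol, a small alcohol with one hydroxyl, which is just the kind of molecule the correction was tuned for. Removing it would probably make hydration too favorable.

Go ahead with the ordinary cycle. In water, turn off the solute's electrostatics and then its van der Waals interactions with the solvent. Separately, turn off its electrostatics in vacuum. With each term defined as the free energy of turning that interaction off, calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water).

Run three independent replicates and quote their spread, since bootstrap errors tend to look too small. Then compare directly with your Henry's law value, making sure both numbers use the same standard states.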